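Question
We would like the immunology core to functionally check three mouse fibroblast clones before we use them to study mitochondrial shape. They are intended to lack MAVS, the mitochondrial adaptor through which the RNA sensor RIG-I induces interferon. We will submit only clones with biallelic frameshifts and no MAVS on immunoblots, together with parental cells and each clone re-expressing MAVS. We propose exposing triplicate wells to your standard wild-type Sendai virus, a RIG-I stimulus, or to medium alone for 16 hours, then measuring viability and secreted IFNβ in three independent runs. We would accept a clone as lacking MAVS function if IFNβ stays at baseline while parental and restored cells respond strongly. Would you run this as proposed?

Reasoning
A silent well is your acceptance criterion, so the question is whether anything other than MAVS loss could silence a clone while its controls respond.

Sendai virus does more than supply RNA for RIG-I. The wild-type virus is known to make C and V proteins that antagonise interferon induction and signalling, and a stock's potency depends heavily on its defective viral genomes. A weak or suppressive stock could therefore leave IFNβ at baseline. It would do so in parental and restored cells as well, though, giving a failed run rather than a wrongly accepted clone. The virus can also kill cells, but you measure viability at the same time point.

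A clone might have independently lost susceptibility to infection, RIG-I or a downstream component. Restoring MAVS in that same clone should not repair those defects. The exception is that overexpressed MAVS can signal on its own, bypassing the need for infection or sensing. Your medium-only restored wells would reveal that, since a strong response means a rise above their own baseline.

Could the virus, or material carried in its stock, induce interferon without MAVS? Fibroblast responses to Sendai are known to depend overwhelmingly on RIG-I and MAVS, unlike those of plasmacytoid dendritic cells, which use endosomal sensors. Any bypass would in any case make you withhold acceptance from a good clone rather than pass a bad one. A truncated MAVS missed by the antibody is possible despite frameshifts, but if it still signals appreciably, sixteen hours with a strong stimulus should expose it. That is precisely what this assay adds to your sequencing and blots.

Finally, infection and MAVS overexpression can both alter mitochondrial shape. Neither affects this decision, because these wells are used only to measure interferon and viability, and your shape experiments come afterwards.

I am confident that the plausible routes to false acceptance are already covered by your entry criteria, matched rescues and unstimulated wells. Yes, I would run it as proposed.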